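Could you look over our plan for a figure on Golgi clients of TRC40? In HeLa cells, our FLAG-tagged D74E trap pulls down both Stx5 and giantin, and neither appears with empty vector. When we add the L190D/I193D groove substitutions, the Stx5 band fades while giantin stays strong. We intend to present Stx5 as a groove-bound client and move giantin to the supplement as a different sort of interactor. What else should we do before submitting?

The usual approach is to treat L190D/I193D as an inactive groove and set aside whatever remains bound. Its flaw is that charged substitutions can alter selectivity while leaving some binding intact. The aspartates form a negative patch that may accommodate a central transmembrane histidine, which giantin has. Your blot cannot yet place giantin outside the groove.

1. Annotate the membrane anchors of all your candidates. A central histidine predicts retention by the aspartate mutant, whereas access to a backup pathway does not. Also calculate mean Kyte–Doolittle hydropathy, taking about 2.05 or higher as a loose guide to trapping.

2. Build D74E/L190K/I193K, the most useful addition to your figure. Express it in parallel with empty vector, wild type, D74E and D74E/L190D/I193D.

3. Clear the cytosol by ultracentrifugation and perform the FLAG pull-down without detergent or crosslinker.

4. Normalize each client band to its bait band, then set D74E to one. Report enrichment as well as loss, and blot any hits you add from mass spectrometry.

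5. Judge the two mutants as a pair. Stx5's loss with aspartates supports conventional groove binding. If giantin falls with lysines, that suggests it uses the groove in a charge-sensitive way. If it persists with both, another interaction, such as chaperoning, becomes plausible. Either outcome is possible for a histidine-bearing golgin.

6. Stain the cells, with and without digitonin washout, to see whether diffuse protein is cytosolic. Expect the aspartates to return some Stx5 to the Golgi while giantin remains dispersed.

7. Knock down TRC40 and WRB together and measure both proteins. A trapped protein whose level holds probably has alternative routes. A decline in an untrapped protein may be indirect or mean that its precursor is scarce.

Present the electrostatic account as a hypothesis, since its support is limited to a few related golgins under bait overexpression. Substituting giantin's histidine would test it. Avoid claiming a targeting intermediate from co-purification alone.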